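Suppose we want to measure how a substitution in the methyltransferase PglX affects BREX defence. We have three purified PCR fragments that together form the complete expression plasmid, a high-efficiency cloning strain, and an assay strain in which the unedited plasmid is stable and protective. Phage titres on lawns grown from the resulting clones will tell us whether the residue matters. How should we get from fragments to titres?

Transform the assembly directly into the assay strain. The reason follows from how a colony arises.

Let f be the fraction of assembled plasmids that are intact. Let s be the chance that a cell receiving an intact plasmid forms a colony, relative to one receiving a broken plasmid. The intact fraction among colonies is then fs / (fs + 1 − f).

In a tolerant host, s is near one, so colonies reflect the assembly. If active BREX harms the host, s can approach zero, and nearly every colony carries a broken operon, even from a good assembly. Transformation efficiency cancels out, so better competence cannot improve that fraction.

Fold protection is the empty-vector titre divided by the test titre. A disabled operon gives about one, whatever the PglX substitution does. You should therefore sequence several whole plasmids before assaying, and keep them in the tolerant host.

This selection model is plausible but untested. If varied damage keeps appearing, transform a wild-type assembly into several strains and choose one that returns intact, active clones.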